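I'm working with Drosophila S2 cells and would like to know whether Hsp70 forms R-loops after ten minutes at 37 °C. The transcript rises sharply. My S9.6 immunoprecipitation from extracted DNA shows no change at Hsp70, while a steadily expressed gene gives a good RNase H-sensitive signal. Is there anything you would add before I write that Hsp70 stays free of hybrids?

Hold that sentence. Rapidly induced hybrids can escape your assay, probably by coming apart during unfixed extraction, and your control only proves that its own hybrids survived.

Express tagged RNase H1 and perform R-ChIP. Add 1% formaldehyde for ten minutes while the cells are still warm, then quench, lyse, sonicate, immunoprecipitate the tag and reverse crosslinks. By qPCR, Hsp70 enrichment should exceed unheated cells, heated empty-vector cells and an intergenic site. That would indirectly support hybrids. The advantage is unproven in flies, so compare both assays on one split culture.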